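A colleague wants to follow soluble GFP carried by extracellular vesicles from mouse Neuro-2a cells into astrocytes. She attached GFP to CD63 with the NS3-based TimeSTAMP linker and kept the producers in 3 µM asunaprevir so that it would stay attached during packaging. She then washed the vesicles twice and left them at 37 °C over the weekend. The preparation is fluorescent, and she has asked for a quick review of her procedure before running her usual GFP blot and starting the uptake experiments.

Her GFP is probably still tethered, and fluorescence cannot reveal that, because both forms glow. The weak point is the drug in the producer culture. Once packaged under asunaprevir, this linker stays almost completely intact through washes and days of incubation. Her worry about losing cargo early is understandable, but the cut appears to be slow enough that useful amounts are sorted anyway.

She should repeat production with no inhibitor, collect about 48 hours after transfection, and skip the weekend incubation. Her blot should carry old and new vesicles at matched particle numbers, the cell lysates, and an unanchored GFP control. Dividing the free band by the sum of free and fused bands gives the cleaved fraction, while free GFP per particle identifies the better batch. Protease treatment with and without detergent will establish whether it is luminal.

This behavior is known for Cre in HEK293-derived cells, so she should check a fresh aliquot before and after 24 hours at 37 °C. Unless that changes the bands, improvements must come during production, for example from a DnaB mini-intein linker with C1A and S155D.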